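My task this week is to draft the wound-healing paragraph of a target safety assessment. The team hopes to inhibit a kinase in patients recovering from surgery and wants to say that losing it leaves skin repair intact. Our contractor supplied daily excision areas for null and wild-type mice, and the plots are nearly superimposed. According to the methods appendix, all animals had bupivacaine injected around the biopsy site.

I cannot write that reassurance yet. The controls may have been slowed to match impaired mutants, since bupivacaine at a wound can depress closure for days while leaving the completion date untouched. Giving it to both genotypes would not undo this.

What I can write is: "No difference was detected under local bupivacaine, which may obscure a deficit. Whether the kinase contributes to early repair is still unknown."

The literature is divided on the drug's effect, so I will ask the contractor to test it in their own hands. The order should specify concurrent, randomised saline and bupivacaine groups for each genotype, all on a common alternative analgesic approved by their veterinarian. They should normalise areas to day 0 and integrate through day 5 by the trapezoid rule, giving one value per animal. I want the null minus wild-type difference on saline, less that difference on drug, with confidence limits. If bupivacaine delays the wild types and draws the genotypes together, the original plots understated the risk. My paragraph will rest on the saline comparison.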